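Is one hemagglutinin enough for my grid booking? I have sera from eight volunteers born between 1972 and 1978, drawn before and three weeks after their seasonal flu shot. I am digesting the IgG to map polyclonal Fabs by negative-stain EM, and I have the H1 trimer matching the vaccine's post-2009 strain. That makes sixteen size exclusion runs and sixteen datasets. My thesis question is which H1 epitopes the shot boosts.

I would plan for forty-eight datasets. Your volunteers probably grew up with quite different H1s, so add trimers such as A/Chile/1/1983 and A/New Caledonia/20/1999. Memory cells from those years can respond to today's HA through multivalent binding, yet their Fabs may fall off it on the column. Loading more Fab will not slow that dissociation.

Run both draws with each HA separately, since you cannot tell the strains apart in stain. Use about 500 µg of digest per 10 µg of HA for 16–20 hours at room temperature, then purify and stain promptly on a consistent schedule.

For each HA, ask which sites are new or more occupied at three weeks. Your answer is the combined list. Keep the early draw on the old HAs, or decades-old antibodies will look like vaccine responses.

Support for this is slim and comes from comparing subtypes, so the gain within H1 is uncertain. Try the panel on three volunteers, keep the strains that add sites, and verify those sites by competition with paired sera.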